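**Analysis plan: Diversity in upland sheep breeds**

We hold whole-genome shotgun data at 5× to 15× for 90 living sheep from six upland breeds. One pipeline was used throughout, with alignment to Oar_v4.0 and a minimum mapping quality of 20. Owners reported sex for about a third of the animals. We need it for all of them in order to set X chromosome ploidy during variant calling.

The customary rule requires X-to-autosome coverage (Rx) confidently above 0.80 for females, but on this assembly even well-covered ewes fall near 0.74 and would go uncalled. Rams fall near 0.42.

We will therefore plot Rx, verify two modes and position cutoffs between them. Rx will be the average of the 26 ratios of X to autosomal reads per base, with bounds at ±1.96 × SD/√26. Initially, a lower bound exceeding 0.65 will mean XX, an upper bound under 0.50 will mean XY, and anything else will remain unresolved. Since support for these values is limited, we will compare calls with owners' reports.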